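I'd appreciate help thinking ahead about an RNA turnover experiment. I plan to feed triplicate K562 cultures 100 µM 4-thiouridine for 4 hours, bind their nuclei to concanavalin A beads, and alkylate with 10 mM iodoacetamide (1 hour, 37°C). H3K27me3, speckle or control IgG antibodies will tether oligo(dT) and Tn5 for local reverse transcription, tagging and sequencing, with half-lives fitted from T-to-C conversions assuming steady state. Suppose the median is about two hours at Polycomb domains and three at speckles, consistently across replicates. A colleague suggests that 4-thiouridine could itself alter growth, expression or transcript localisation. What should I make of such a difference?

The size of the contrast is easiest to judge as labelled fractions. With first-order turnover, four hours of labelling makes about 75% of the RNA new at a two-hour half-life and about 60% new at a three-hour half-life. Both are well within the informative range, and their new-to-old ratios differ about twofold.

The colleague's concern has a real basis, since 4-thiouridine can impair ribosomal RNA production and, with heavy incorporation, affect splicing and growth. However, 100 µM for four hours is an ordinary exposure, short beside a K562 doubling time of roughly a day. Both compartments also come from identically treated cells. To create the whole difference, the label would have to distort the new-to-old ratio about twofold in one compartment relative to the other, across enough transcripts to move the median. Modest shared effects are much more likely. Comparing transcript abundance and compartment enrichment with an unlabelled culture would check this while also supplying the background conversion rate.

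Incomplete alkylation or a delay in label uptake could make some new RNA appear old and lengthen the fitted half-lives. Both compartments draw on the same nucleotide pool, though, and iodoacetamide is a small molecule given an hour to penetrate the nuclei. These effects could shift the absolute values but are unlikely to create the ordering.

Given clear enrichment over IgG, the difference is best read as real: polyadenylated RNA near Polycomb domains is younger and is replaced by newly made RNA faster than that at speckles, with an apparent half-life about a third shorter. Because the label records time since synthesis, these values describe turnover of each local RNA population, including departure and export as well as degradation. Perturbation by 4-thiouridine is unlikely to explain the difference, and the experiment is reasonable as planned.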